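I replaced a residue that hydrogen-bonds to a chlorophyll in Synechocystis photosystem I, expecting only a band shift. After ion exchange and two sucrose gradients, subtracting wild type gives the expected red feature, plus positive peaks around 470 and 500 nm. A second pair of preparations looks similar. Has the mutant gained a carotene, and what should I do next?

Test whether those peaks outlast further purification. Surplus carotenoid clinging to the mutant complexes would give the same positive signal, and a consistent strain difference in carryover would repeat across batches.

Save starting spectra at an absorbance of about 0.8 at 680 nm, using matched blanks. Dilute both samples twofold with sucrose-free buffer, keeping dodecyl maltoside at a mild 0.05%. Centrifuge them side by side on fresh 10–30% sucrose gradients at 240,000 × g for 12 hours in swinging buckets. Harvest the same oligomer from each and rescan.

Normalize every baseline-corrected trace to its 550–750 nm area, using equal chlorophyll counts because you expect a shift. Then compare mutant minus wild type across the two stages.

Peaks that vanish beside an unchanged red feature were loose pigment. Peaks that hold steady and exceed wild-type variability deserve pigment analysis of the cleaner samples. An altered red feature warns of damage or free chlorophyll. The number of gradients needed is poorly established, so repeat the run if the peaks are still falling.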